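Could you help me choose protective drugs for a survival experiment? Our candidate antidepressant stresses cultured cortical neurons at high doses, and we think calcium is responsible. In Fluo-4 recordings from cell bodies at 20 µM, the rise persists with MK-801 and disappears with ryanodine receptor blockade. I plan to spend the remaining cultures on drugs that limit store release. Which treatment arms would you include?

The usual approach picks treatments from cell body responses, but these can look entirely store-dependent while substantial NMDA receptor influx occurs, probably in neurites. You could discard a useful treatment.

First repeat your blocker comparisons at several antidepressant concentrations, measuring somata, neurites and total cellular area separately. Wherever MK-801 seems inactive, measure ten-minute ⁴⁵Ca uptake, subtracting the matching vehicle or blocker-only control. Neurite imaging is not a validated replacement for that check. If MK-801 reduces evoked uptake, include MK-801, store blockade and their combination in the survival experiment.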